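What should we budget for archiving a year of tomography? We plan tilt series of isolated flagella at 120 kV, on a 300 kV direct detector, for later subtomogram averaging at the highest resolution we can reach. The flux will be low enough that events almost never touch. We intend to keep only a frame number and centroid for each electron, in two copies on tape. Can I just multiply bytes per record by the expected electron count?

People will warn you that coincidence loss spoils both the count and the images, but your events are too well separated for that.

Before sizing the record, ask whether one averaged coordinate can stand in for a whole shape. If the shape has a bright head and a dim tail, the average falls away from the head, and nobody can correct it once the shape has been discarded.

At your voltage, that seems to describe many events covering five or more pixels, with backscatter the probable source of the tail. Your budget would buy an archive with their position errors built in. Coarse tomograms would hardly suffer, but averages approaching half Nyquist or beyond would lose useful signal-to-noise.

Budget for two kinds of record. Small events need only their sub-pixel centroids. For large ones, store the footprint, so that each of the N pixels can be given 1/N of a count. This is the best of the three usual treatments, and needs no intensities. Allow for roughly a quarter of events being large, then check that fraction, the cutoff and the ranking on some raw frames of a test specimen, since detector models may differ.

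If you can afford only one point per electron, store the brightest pixel for large events, which is clearly better than their centroid, and flag them. Before summing, multiply their image's Fourier transform by sqrt[(SNR_large/SNR_small) × (NPS_small/NPS_large)], where SNR is signal-to-noise at equal counts and NPS is the noise power spectrum.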